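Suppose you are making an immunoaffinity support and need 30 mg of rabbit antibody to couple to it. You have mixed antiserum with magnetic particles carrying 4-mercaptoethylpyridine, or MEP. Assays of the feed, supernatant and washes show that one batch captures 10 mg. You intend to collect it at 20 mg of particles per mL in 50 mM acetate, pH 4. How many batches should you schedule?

If you said three, you assumed that everything captured comes off. That buffer works on columns, but in so concentrated a suspension, expect it to release less than a fifth. You could need more than fifteen batches.

Because MEP lets go through charge repulsion, you may want to lower the pH. Yet acetate strength and particle concentration can matter more. Stay at pH 4 and mix for ten minutes in 0.5 M acetate. It buffers better, and the salt may also loosen binding. Now you can hope for three quarters, which means about four batches before later losses. Keep the volume, since tripling the particle concentration brings release down to about half.

You pay in purity, as roughly a quarter of the eluted protein may be contaminants, which can also couple to your support.

Laboratories report mixed results, so try 0.05–1 M acetate on aliquots first. Using an antibody-specific assay, divide eluted antibody by bound antibody, and look for albumin on a gel. Base your schedule on the weakest buffer that delivers enough.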